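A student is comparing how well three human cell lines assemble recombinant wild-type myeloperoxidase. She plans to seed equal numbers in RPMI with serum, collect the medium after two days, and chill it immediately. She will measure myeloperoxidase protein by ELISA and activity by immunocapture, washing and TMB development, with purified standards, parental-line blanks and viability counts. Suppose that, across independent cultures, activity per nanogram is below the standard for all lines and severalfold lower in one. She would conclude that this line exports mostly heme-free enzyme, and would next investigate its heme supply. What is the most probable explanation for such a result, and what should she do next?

Low activity per nanogram shows that some antigen is inactive at harvest, but not whether it was inactive when secreted. Washing after capture should remove most reversible serum inhibitors, parental blanks cover endogenous peroxidases, and viability counts address leakage of immature protein. Secretion of unprocessed precursor is also a weak explanation, because heme-containing promyeloperoxidase is active.

Export of heme-free protein is possible, although the endoplasmic reticulum tends to retain that form. The competing possibility is damage during the day or so that an average molecule spends in warm medium. At 10 to 100 ng per millilitre, the enzyme is present at roughly a nanomolar or less. Cells and medium components generate hydrogen peroxide continuously, and standard RPMI lacks pyruvate to remove it. Even a cumulative production of a few micromolar would be thousands of times the amount of enzyme.

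Cells and serum will consume much of that peroxide, but myeloperoxidase reacts with it very quickly and has about 100 mM chloride available. Repeated turnover can irreversibly damage its heme while leaving the protein recognisable by ELISA. Serum and methionine scavenge released hypochlorous acid, but offer less protection against reactions within the active site. Chilling cannot undo this, and the purified standard never experienced it. Differences in peroxide production or removal could thus explain both the general deficit and the especially poor line.

The most probable explanation, though not a certain one, is inactivation after secretion. Before studying heme supply, she should add a comparable concentration of purified active enzyme to each parental culture and to cell-free medium, with and without catalase, and measure activity per nanogram initially and after two days. Greater loss with the suspect line, lessened by catalase, would support this reading and call for repeating the comparison with short, protected collections. If the added enzyme survives, heme incorporation becomes the right target.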